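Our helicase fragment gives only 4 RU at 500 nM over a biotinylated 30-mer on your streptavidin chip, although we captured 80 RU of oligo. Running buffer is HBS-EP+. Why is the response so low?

Most likely, very little of the DNA is occupied under these conditions, because 80 RU should be plenty. The expected maximum is roughly the captured response multiplied by the protein-to-DNA mass ratio. A 50 kDa fragment binding 1:1 would give about 400 RU on a single-stranded 30-mer or 200 RU on a duplex, so 4 RU is only 1 to 2% of capacity.

I would change the buffer first. HBS-EP+ contains 150 mM NaCl and 3 mM EDTA, with no magnesium. Many helicases bind weakly at that salt concentration, and EDTA can strip structural zinc. Try 20 mM HEPES pH 7.5, 50 to 75 mM NaCl, 2 mM MgCl2, 0.5 mM TCEP and 0.05% P20, with and without 1 mM AMP-PNP, since some need nucleotide to bind tightly. Exchange a fresh aliquot into this buffer and inject 50 nM to 5 µM at 30 µL/min for two minutes each. A 30 to 60 second pulse of 1 M NaCl usually regenerates the surface.

Before that run, look at the unsubtracted sensorgrams. If both flow cells rise substantially and stay elevated, binding to the reference is hiding your signal. In that case, keep the salt higher, add 0.1 to 0.5 mg/mL BSA and block both cells with biotin. If both are nearly flat, binding really is weak.

The next suspect is the substrate. Many helicases need a single-stranded tail of a particular polarity and barely bind blunt duplexes. Try a 15 to 20 nucleotide overhang or a fork, with the biotin at the far end. If your oligo is single-stranded, injecting its complement is a quick accessibility check and should add up to about 80 RU. Do this last, as it converts the surface to duplex.

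If the response stays low, test binding in solution by fluorescence anisotropy or EMSA. Binding there points to surface hindrance, which a longer spacer may relieve. No binding suggests that the fragment is inactive or lacks a necessary DNA-binding domain.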